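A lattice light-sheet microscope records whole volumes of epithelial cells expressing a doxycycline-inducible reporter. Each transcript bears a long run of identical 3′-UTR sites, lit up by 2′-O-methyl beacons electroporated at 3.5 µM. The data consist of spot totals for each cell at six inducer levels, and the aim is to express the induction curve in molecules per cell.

On any microscope, true spots = native transcripts × probe-induced fold change × detection efficiency. Same-cell FISH shares the first two factors, so it tests only the third. Efficiency typically flattens around 0.4-0.8 µM, whereas higher loading can boost mRNA and protein in susceptible cells. Beyond the plateau, extra probe therefore adds only risk.

Because these boundaries may not transfer, map efficiency against FISH over 0.05-5 µM. Determine fold change independently, dividing quantitative RT-PCR and protein cytometry values by those from probe-free electroporations at acquisition time and 24 hours. Build the curve using the lowest plateau dose where both ratios remain one.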